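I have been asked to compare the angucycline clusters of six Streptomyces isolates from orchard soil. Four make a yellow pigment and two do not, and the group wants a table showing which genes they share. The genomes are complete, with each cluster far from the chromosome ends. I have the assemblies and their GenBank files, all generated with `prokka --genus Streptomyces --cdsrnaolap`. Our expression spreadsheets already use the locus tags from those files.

Can I give these GenBank files straight to antiSMASH? It will use the genes they contain without calling new ones, so I need to think about what could have been left out. The trouble comes when Prokka runs with its defaults and discards coding sequences that overlap predicted RNAs. A doubtful tRNA on either strand can then erase an enzyme gene, and I would start from unannotated DNA to avoid that.

These six runs all used `--cdsrnaolap`, which allows those overlaps. The filter removed nothing, so I will use the existing annotations and keep the locus tags:

`antismash --taxon bacteria --genefinding-tool none --cb-knownclusters --output-dir orchard1_out orchard1.gbk`

After doing the same for the other five, I will match genes by protein similarity and their order in the cluster. Any empty cell gets the usual tblastn search and a look between the expected neighbours, to distinguish a disrupted gene from an absent one. Then I can set the table beside the pigment observations and see whether any difference follows the colour.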